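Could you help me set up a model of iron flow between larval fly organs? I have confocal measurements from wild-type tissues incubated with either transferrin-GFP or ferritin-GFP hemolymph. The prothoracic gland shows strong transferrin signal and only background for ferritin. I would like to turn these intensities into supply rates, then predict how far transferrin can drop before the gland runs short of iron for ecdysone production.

Most people would first set the gland's ferritin supply to zero. However, ferritin-GFP carries roughly a thousandfold less label per iron atom than transferrin-GFP, and its tag might hinder uptake, so you could be deleting a real route.

Before modeling, culture AGBE-knockdown glands, which are iron-starved but traffic normally, with untagged hemolymph. Measure whether red heme-precursor fluorescence and Alas transcript fall relative to medium alone. Rescue that requires iron-fed donors, survives transferrin depletion, and is not reproduced by free iron indirectly supports a ferritin route. Meanwhile, leave that rate unknown.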